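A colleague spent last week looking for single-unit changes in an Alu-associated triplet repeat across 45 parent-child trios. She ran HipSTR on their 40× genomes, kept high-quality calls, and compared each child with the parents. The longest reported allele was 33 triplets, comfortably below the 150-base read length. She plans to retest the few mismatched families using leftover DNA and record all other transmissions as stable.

That tally could label transmissions stable without ever measuring the longer allele. If HipSTR misses it in both parent and child, they can appear to be matching short homozygotes and escape retesting. Other miscalls could masquerade as mutations. Long normal alleles within an Alu leave few anchored spanning reads, and disagreement with amplicons can affect most carriers, though her locus may differ. Changing to ExpansionHunter is no dependable cure.

She should trace transmitted SNP haplotypes with the genomes and obtain deep long-read amplicons from every member of every trio. That means long-range PCR from unique sequence, a gel, and some 3,000 nanopore reads across the repeat apiece, followed by TRGT with unchanged boundaries. Any long-haplotype carrier showing two short alleles needs read inspection for dropout, and any apparent mutation needs inspection for stutter.

Parents and children must share one basecalling model, since model differences can exceed one unit however deep the data. Before reporting exact changes, she should confirm a subset by capillary sizing, including the candidate mutations.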